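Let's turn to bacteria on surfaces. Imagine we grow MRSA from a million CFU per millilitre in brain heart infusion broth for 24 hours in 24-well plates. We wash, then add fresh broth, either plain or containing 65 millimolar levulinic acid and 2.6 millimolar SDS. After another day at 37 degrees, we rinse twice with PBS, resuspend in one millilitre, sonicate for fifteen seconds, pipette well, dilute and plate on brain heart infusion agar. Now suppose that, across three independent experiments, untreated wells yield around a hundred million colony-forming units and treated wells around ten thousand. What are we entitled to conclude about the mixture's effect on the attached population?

We have a hundred million against ten thousand, a gap of four logs, so let's ask whether anything in the handling could create that much difference.

Could the mixture follow the cells onto the agar and suppress colonies there? We start with about 0.75% levulinic acid and 0.075% SDS. If roughly 50 microlitres remain after each aspiration and we rinse with a millilitre, two rinses and the resuspension dilute that several thousandfold. The PBS also neutralises the acid, and plating dilutes everything further. Even with some SDS retained in the biofilm, we should be far below inhibitory levels.

What about clumps surviving just fifteen seconds of sonication? Staphylococci do cluster, and treatment could change how well they disperse. That might shift counts severalfold, but to explain our gap, treated clumps would have to hold about ten thousand times as many live cells as control clumps after identical sonication and pipetting. That is implausible.

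Could we simply have stopped growth while the controls carried on? Then the wells would have held only about ten thousand attached cells when treatment began. After a day in rich broth from this inoculum, we would roughly expect millions to a hundred million. Continued growth in the controls may contribute to the gap, and a count before treatment would tell us how much, but it is very unlikely to explain most of it.

So we can conclude that a day's exposure to the mixture leaves about four logs, or 99.99%, fewer culturable attached MRSA than plain broth does under these conditions. That is a large, real effect, with about ten thousand colony-forming units still surviving per well. It is the effect of the whole mixture, acidity included, and the count measures the net loss from the surface, whether those cells were killed or detached.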